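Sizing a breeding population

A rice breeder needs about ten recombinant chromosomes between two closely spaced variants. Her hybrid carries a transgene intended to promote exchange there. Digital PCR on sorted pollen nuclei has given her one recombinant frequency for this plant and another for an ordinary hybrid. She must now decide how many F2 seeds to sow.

Sowing from the raw frequency risks a shortfall, because false calls can be as common as crossovers. Rerun both hybrids beside mixed parental pollen, whose apparent recombinants are all false. Subtract its frequency from the transgenic hybrid's to obtain r. An average yield of ten requires 10/(2r) plants, so if half the calls were false, the population must double.

Expect no help from a dCas9-SPO11-1 transgene unless it retains the SPO11-1 introns and rescues a spo11-1 null. Even then, success differs among laboratories, so check a pilot F2 first.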